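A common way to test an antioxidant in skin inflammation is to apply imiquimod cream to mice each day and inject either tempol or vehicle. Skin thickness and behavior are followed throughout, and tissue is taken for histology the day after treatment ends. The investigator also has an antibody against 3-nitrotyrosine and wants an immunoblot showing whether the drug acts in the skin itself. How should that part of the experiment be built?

Collect the skin about 30 minutes after a tempol injection. The reason follows from what a blot measures.

Let N be the amount of nitrated protein, P its production rate and k its removal rate constant. In a simple model, dN/dt = P − kN. If removal were negligible, N would sum all past production, and protection would show at any harvest. If removal is fast, N stays near P/k and reflects only recent conditions. A short-acting drug then lowers N briefly, and continuing inflammation restores it.

Rapid turnover is an untested explanation, but the signal behaves accordingly. It falls within half an hour of tempol and regains diseased levels by 24 hours, even when pathology improves. A next-day harvest can therefore miss essentially the whole effect. The procedure follows from this.

1. With daily dosing at 200 mg/kg intraperitoneally, add an injection 30 minutes before euthanasia, measuring thickness first. If this could disturb other readouts, harvest a separate cohort 30 minutes after its last scheduled dose.
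2. Give vehicle on the same schedule, and match the time since cream application.
3. Stagger injections to keep the interval constant, then excise and snap-freeze the skin immediately.
4. To test persistence, include tempol and vehicle groups at 24 hours.
5. Homogenize in 2% SDS buffer with protease inhibitors and load about 50 µg of protein. Many proteins are nitrated, so divide the whole-lane signal by a loading control such as GAPDH.
6. Confirm that diseased vehicle skin exceeds healthy skin, then compare tempol with vehicle at each time and report the interval.

A decrease is consistent with less peroxynitrite but does not identify the nitrating agent. Protein carbonyls and 4-hydroxynonenal adducts are not dependable substitutes. The evidence for this timing is limited, and the peak and duration are unknown, so pilot early, intermediate and pre-dose collections if you change the drug, dose or tissue.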